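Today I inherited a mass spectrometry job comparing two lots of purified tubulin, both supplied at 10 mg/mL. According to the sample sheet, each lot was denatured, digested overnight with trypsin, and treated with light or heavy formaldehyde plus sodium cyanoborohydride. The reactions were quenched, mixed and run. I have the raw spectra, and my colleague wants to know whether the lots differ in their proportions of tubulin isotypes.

Formaldehyde would concern me if I needed purified tubulin to keep its shape, since the 1% used on cells can aggregate proteins and wreck assemblies within 10 minutes. But these samples were already peptides when it was added. There was no assembly left to damage, and this is ordinary dimethyl labeling.

I'll proceed normally, searching for light and heavy labels on lysines and peptide amino termini and confirming that labeling is nearly complete. Then I'll normalize the heavy-to-light ratios using peptides shared by all isotypes and compare those unique to each.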